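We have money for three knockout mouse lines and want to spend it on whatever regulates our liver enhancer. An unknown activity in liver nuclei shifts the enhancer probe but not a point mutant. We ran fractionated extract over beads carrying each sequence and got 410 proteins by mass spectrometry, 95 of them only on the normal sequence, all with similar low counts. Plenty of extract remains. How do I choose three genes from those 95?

Hold off on the mice, because the right gene may be outside those 95. A specific factor can also stick to mutant beads, which would have removed it from your shortlist, and your flat counts offer no way to separate it from background.

Regenerate the list with crossed beads. Divide the active fraction equally, in binding buffer with titrated poly(dI-dC). Incubate the experimental half with mutant beads, then move its supernatant to fresh wild-type beads. Incubate the control half with wild-type beads, then move its supernatant to fresh mutant beads. Allow about an hour in the cold per round and match DNA loading throughout. The first round strips sticky proteins from both halves and the factor from the control.

This approach has a short track record, so confirm that selective depletion by gel shift. Wash the final beads alike, salt-elute, and analyze the active fraction beside its control.

Prioritize wild-type-specific proteins with the most spectra and distinct peptides. Order knockouts once translated candidates, alone or combined, reproduce the shift and its competition pattern, and antibodies supershift the liver complex.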